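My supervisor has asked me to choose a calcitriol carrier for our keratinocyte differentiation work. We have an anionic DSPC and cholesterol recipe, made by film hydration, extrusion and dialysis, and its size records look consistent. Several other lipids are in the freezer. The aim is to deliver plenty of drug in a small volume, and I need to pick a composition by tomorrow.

Most people would keep the familiar recipe and perhaps try a cationic version. Either way, I would expect DSPC with cholesterol to lose about 98% of the calcitriol during processing. The useful change is replacing DSPC with unsaturated DOPC, which should retain around 60%, or thirty times as much. I will start there. Size and zeta potential will barely move, so they cannot tell me whether it worked. Since the evidence for these numbers is slim, I will measure the dialyzed stock by reversed-phase HPLC and dose from that value.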